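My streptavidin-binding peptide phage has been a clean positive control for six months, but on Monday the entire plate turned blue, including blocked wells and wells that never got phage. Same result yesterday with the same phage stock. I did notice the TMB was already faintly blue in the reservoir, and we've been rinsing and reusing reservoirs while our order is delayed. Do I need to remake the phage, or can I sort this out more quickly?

You shouldn't need to remake the phage. Wells that never received it turned blue, and the TMB was reacting before it reached the plate. The likeliest cause is HRP conjugate left in a reused reservoir, since even traces that survive rinsing will develop TMB.

You can check this in about ten minutes. Pour a little TMB straight from the bottle into a new tube, put some more in the suspect reservoir, and keep both in the dark. If only the reservoir turns blue, discard it. If the tube is blue too, the bottle is contaminated or oxidized and needs replacing as well.

Until the order arrives, pipette TMB from a fresh conical tube, or use a new disposable Petri dish as a multichannel trough. Keep a separate, labeled container for conjugate, use fresh tips, and never return leftover substrate to the bottle.

Before running a full plate, try one strip with your existing phage on streptavidin, phage on blocker alone, no phage, and TMB alone. If TMB alone stays clear but the no-phage wells turn blue, conjugate is being retained in the wells. In that case, make fresh blocker, wash buffer and conjugate dilution, and check the dilution arithmetic and washing. If only the positive wells develop, carry on with the same stock and repeat the two failed plates.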